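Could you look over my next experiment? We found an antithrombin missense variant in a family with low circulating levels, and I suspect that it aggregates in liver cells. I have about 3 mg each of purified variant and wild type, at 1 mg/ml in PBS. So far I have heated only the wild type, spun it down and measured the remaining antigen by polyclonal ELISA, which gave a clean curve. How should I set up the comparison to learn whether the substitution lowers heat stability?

The antigen left after heating depends on the surrounding medium as well as the protein. Cells are packed with macromolecules that favour self-association, so a variant can match wild type in PBS yet be clearly less stable when crowded. Run both proteins in both conditions.

Mix one volume of protein with three of either PBS or 40% (w/v) Ficoll 70 in PBS, giving zero or 30% Ficoll. Heat all four combinations together for two hours, in triplicate, keeping matched controls at 4°C. Scout 37–70°C, then use 2°C steps around each transition. Chill, dilute everything to the same low Ficoll concentration because it slows pelleting, and spin at 10,000 × g for 20 minutes. Assay against matched standards.

Normalize each series to its own cold control and fit its midpoint, T50. Calculate variant minus wild-type T50 in each medium, then subtract the PBS gap from the Ficoll gap, reporting confidence intervals throughout. A negative result means that Ficoll selectively disadvantages your variant. Evidence for such hidden defects is thin, so titrate Ficoll and compare dextran and sucrose before crediting crowding itself.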